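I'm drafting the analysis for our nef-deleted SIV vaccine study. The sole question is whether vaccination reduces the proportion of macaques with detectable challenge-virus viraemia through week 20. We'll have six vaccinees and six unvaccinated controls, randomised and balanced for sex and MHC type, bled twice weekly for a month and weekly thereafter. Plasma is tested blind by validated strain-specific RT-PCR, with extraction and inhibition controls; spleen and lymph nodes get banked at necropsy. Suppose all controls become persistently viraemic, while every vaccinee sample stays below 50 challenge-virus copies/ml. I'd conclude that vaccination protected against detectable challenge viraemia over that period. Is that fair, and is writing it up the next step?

Six viraemic controls against no viraemic vaccinees gives a two-sided Fisher's exact probability of about 0.002. The groups are small, but that separation is strong evidence of an effect. Its size is less certain, since zero out of six has an exact 95% confidence interval reaching about 46%. That limits claims of universal protection, which you are not making.

A failed challenge is ruled out by persistent viraemia in every control. Randomisation with balanced sex and MHC type makes favourable host genetics an unlikely explanation. A nef-deleted vaccine can itself replicate, but the validated strain-specific assay distinguishes it from challenge virus, while the extraction and inhibition controls guard against false negatives. A brief episode between bleeds remains possible, although twice-weekly early sampling and weekly follow-up would be very unlikely to miss an ordinary acute peak.

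Challenge virus could still be present in lymphoid tissue, or emerge after week 20. Those possibilities would matter for a claim of sterilising immunity or lasting protection. Your conclusion concerns detectable plasma virus over a defined period, and finding viral DNA in the banked spleen or nodes would leave it intact. Testing those tissues is therefore unnecessary for this question.

On the results you describe, it is fair to conclude that vaccination protected against detectable challenge-virus viraemia through week 20, at a threshold of 50 copies/ml. Go ahead and write it up.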